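When you induce a stress reporter in live animals and want to keep them still, the anesthetic can erase the response you mean to measure. In zebrafish embryos carrying the hspb11:GFP reporter, one hour at 37 °C at 48 hours post-fertilization clearly raises fluorescence 4–5 hours later. With routine tricaine (643 μM) present during just that hour, there is no detectable rise. Anesthetizing by habit therefore gives a false negative, suggesting that the heating failed or the reporter does not respond.

Mild heat probably induces this reporter through increased muscle activity rather than temperature itself, with tricaine blocking induction by stopping that activity. The same tricaine concentration, present throughout exposure, also blocks induction by chemicals that make muscle hyperactive.

Leave tricaine out during induction, and immobilize embryos only for readout. Expect clear induction this way, whatever the mechanism.

If your protocol seems to require anesthesia during heating, first run heated and unheated embryos, each with and without 643 μM buffered tricaine, using 20–30 per group. Wash all four groups after the hour, image them identically 4–5 hours later, and compare heated with unheated within each anesthetic condition. Induction only without tricaine means that it masks your reporter. Equal induction means that tricaine is acceptable in your conditions, and no induction in either means that the stimulus or readout failed.

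If the mechanism matters, add a heated and unheated pair paralyzed another way, such as with alpha-bungarotoxin. Lost induction supports a need for muscle activity, while retained induction points to another effect of tricaine, such as altered calcium signaling or metabolism.

Don't assume that the block carries over to endogenous hspb11, other heat shock genes or hsp70 promoters. Check first with other anesthetics, lower doses, stronger or longer heating, later readouts or older larvae.

The standard heat shock remains a good positive control for this reporter in unanesthetized embryos. Keep embryos unanesthetized while you induce the hspb11 reporter, and if you need tricaine for imaging, add it just beforehand and treat all groups alike.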